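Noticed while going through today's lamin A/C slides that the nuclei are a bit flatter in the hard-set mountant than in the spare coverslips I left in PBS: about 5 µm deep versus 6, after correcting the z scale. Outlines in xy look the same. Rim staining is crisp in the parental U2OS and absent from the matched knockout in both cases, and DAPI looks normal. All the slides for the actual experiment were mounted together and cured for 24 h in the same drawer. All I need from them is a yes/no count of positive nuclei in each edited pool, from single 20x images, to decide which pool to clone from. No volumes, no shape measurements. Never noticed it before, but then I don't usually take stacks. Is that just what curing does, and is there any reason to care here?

Yes, that's what curing does, and there's no reason to care for this count. Hard-set mountants shrink as they dry, and because the cells are attached to glass, they lose height while keeping their xy outline. Going from 6 to 5 µm is unremarkable.

Your controls show that positive and negative nuclei are still easy to distinguish, and all the experimental slides had the same treatment. Go ahead and score them, picking nuclei in DAPI and using the same lamin exposure and cutoff throughout, set from the parental and knockout cells. If you ever need heights or volumes, use a non-setting mountant with a spacer.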